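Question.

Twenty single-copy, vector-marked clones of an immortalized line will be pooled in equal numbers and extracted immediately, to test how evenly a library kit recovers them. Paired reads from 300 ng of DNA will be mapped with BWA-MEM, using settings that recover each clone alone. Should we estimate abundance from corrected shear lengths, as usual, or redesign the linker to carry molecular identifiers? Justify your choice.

Model answer. Counting each length once imposes a rule that suits typical cases, and such rules shortchange exceptions. Screening engineered cells for extra CRY1 protein, for example, discards working clones that contain less, possibly through feedback.

In integration libraries, a 95% identity cutoff can lose a whole clone, but this mapping already recovers all twenty. The counting rule fails when a clone is so abundant that many separate molecules share a length and are taken for duplicates. Dominant clones then read low despite correction.

Here each clone is 5% of the pool, with no time to expand. At 1–10%, fragment estimates do as well as identifiers or better. Keep the existing linker, divide each site's corrected fragment estimate by the total, and compare the fractions with 5%.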